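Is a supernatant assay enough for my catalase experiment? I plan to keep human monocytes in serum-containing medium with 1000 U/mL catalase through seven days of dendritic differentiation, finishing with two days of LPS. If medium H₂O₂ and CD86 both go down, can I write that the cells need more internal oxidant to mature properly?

No. Medium peroxide declines by about a third, but the intracellular oxidant signal increases by about 60%, probably through greater oxidant production. Those oxidants help hold CD86 down. Pair your supernatant assay with CellROX flow cytometry on the same cultures, using untreated cells from that donor for comparison. Give both arms vehicle, 20 nM MitoQ or 10 µM diphenyleneiodonium, and look on day 7 for a weaker signal with recovering CD86 among viable cells. Drop the shortage claim and build these groups into your first experiment.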